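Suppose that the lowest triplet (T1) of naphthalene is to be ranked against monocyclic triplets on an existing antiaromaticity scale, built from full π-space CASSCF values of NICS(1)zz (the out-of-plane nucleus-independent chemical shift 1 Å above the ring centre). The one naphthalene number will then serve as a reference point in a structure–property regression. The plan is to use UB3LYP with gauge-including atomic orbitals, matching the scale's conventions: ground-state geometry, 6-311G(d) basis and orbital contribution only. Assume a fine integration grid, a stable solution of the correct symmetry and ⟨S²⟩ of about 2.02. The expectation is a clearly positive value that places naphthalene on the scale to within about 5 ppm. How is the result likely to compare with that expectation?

The sign seems safe to me. Naphthalene has a ten-electron perimeter, and its HOMO-to-LUMO triplet should carry a paratropic current. With ⟨S²⟩ at 2.02, spin contamination is hardly a concern, and you've matched the geometry, basis and orbital-only convention. So what remains is whether UB3LYP and CASSCF give the same size of response.

Where does that response come from? A paratropic current arises when the field mixes occupied and empty orbitals related by a rotation, with a strength roughly inverse to the energy separating them. In this triplet, the promoted alpha electron has just such a partner slightly above it, and the beta hole has one slightly below. The shift therefore hangs on a couple of small gaps. A stable solution tells us we've found a local minimum, but it doesn't tell us those gaps are right.

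Would I expect them to be? With only 20% exact exchange, B3LYP tends to make this mixing too easy, which inflates the paratropic term. Full π-space CASSCF treats the competing configurations explicitly and omits most dynamic correlation, so I'd expect a stiffer response. Neither need be exact, but CASSCF defines your scale.

Now, how much disagreement can we afford? If the paratropic term is somewhere around 50 to 100 ppm, a 20% mismatch in the effective gap moves it by 10 to 20 ppm or more. Could that cancel? Not with the monocycles computed by the other method, and even a fitted offset is doubtful because their gaps differ. The error would pass straight into your regression.

So I expect a clearly positive value that overshoots the CASSCF one by well over 5 ppm, plausibly by tens, making naphthalene look too antiaromatic. I'd compute this one point with CASSCF(10,10) and gauge-including orbitals, under the scale's existing conventions.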